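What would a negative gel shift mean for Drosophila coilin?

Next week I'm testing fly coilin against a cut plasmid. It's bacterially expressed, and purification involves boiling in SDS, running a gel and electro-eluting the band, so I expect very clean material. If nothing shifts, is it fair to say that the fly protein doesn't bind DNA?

No. Bacterial RNA survives that purification with coilin, and RNase takes fly coilin from no shift to a slight one. Predigest for half an hour at 37°C, starting at 0.5 units RNase A and 20 units T1 per 500 ng. Compare with mock-digested protein, adding enzymes-plus-probe and digested-protein-only controls so you can trust a faint band. Make sure the protein remains dissolved, with no RNA on stained agarose. If it doesn't, try anion exchange or on-column urea washing and refolding, and look again. Base your answer on soluble, RNA-free protein.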